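This method is for deciding whether a stabilized analog reproduces the sequence specificity of an unstable DNA-crosslinking natural product. Assuming that the analog keeps the same preference, only weaker, can get the ranking backward. On short duplexes at pH 7.4, bacterial colibactin crosslinks AT-rich sites and almost completely fails when both central base pairs are GC. At pH 5, a mostly cyclized analog with two methylenes replacing the charged center crosslinks those GC-centered sites robustly, and variants with two GC pairs elsewhere in the site only minimally.

The replaced center is the probable cause. Colibactin's protonated central nitrogen sits near the central adenines in the minor groove, where it probably favors AT pairs through charge and hydrogen bonding and clashes with guanine amino groups. Its loss would explain tolerance of GC, but not preference for it. That preference might belong to the remaining scaffold, or it might come from cyclization or the acidic, cell-free conditions.

Check the analog by running both agents on single-site duplexes carrying either the native site or a rejected one, with vehicle controls and subsaturating doses. For colibactin, replace both central pairs with GC, since it tolerates one. Test the analog both in its usual buffer and in the natural product's medium, and compare site rankings within each agent.

If the natural product cannot be isolated, use producing bacteria alongside an isogenic nonproducer. One way for colibactin is to add 60 μL of culture at OD600 0.4–0.5 to 2 μg of DNA in 140 μL of DMEM-HEPES at pH 7.4, then incubate for 5 hours at 37 °C. On a denaturing gel, percent crosslinking is 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity).

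If the rankings agree, extend the panel to central, reacting and flanking substitutions, and map the reacting bases. Mapping also reveals adducts on just one strand, which a missing crosslink band does not rule out. For heat-labile purine adducts such as colibactin's, one way is to depurinate at 90 °C for 1 hour, precipitate the DNA, cleave it in 1 M piperidine at 90 °C for 30 minutes, and identify the fragments by mass spectrometry.

The mismatch is established for this colibactin analog in vitro, with the two agents under different conditions. For other linkers or scaffolds, run the inexpensive two-site comparison anyway, especially before costly work in cells or genomic DNA. An analog is a reasonable surrogate when its rankings and reacting bases match the natural product's. Until they do, default to the natural product or its producing bacteria for conclusions about sequence.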